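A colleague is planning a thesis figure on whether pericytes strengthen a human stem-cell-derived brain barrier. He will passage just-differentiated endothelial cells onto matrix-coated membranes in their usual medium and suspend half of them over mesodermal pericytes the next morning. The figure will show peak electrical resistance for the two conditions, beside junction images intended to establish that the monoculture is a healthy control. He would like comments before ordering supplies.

A quick result from this design would credit pericytes with doubling a resistance that the endothelium can reach alone. Such cells peak about twice as high when plated with the ROCK inhibitor Y-27632 as without it. Pericytes raise untreated layers to that same level and make no detectable difference to treated ones. The images would offer no protection, since the low-resistance layers are also confluent, with ordinary-looking junctions.

He should add Y-27632 to his order and expand the figure to four conditions from a single harvest. Half the collagen IV/fibronectin-coated membranes should receive cells in 10 µM inhibitor, and half without. At 24 hours he should remove it and suspend half of each batch over pericytes, at one per five endothelial cells, with endothelial medium everywhere. A week of daily readings will also show durability, as untreated monocultures slip within days while treated ones stay high.

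Any benefit restricted to untreated cells should be labelled as specific to that plating condition. The thesis claim should rest on the treated pair.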